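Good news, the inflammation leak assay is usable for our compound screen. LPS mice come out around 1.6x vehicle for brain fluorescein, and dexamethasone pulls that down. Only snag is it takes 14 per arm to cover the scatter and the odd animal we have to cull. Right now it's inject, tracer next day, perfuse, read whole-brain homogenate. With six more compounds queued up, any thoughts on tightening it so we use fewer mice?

Your best gain is probably normalizing each brain to that mouse's serum fluorescein, if you aren't already. LPS slows renal clearance unevenly, so tracer exposure varies between animals. Take cardiac blood just before perfusion and report brain fluorescein per gram relative to serum. Recheck dexamethasone this way too, since a compound that protects the kidneys can look as though it protects the barrier.

Next, fix circulation time to the minute, perfuse by pump at a set rate and volume, and exclude poor perfusions by a preset rule. Precipitate homogenates with TCA and bring the supernatants to the same alkaline pH, because fluorescein is very pH sensitive. One aliquoted LPS lot, a narrow weight range, warmth and fluids should reduce both scatter and culls.

A single injection can leave little room between weak leak and deaths. In C57BL/6 mice, consider 2 mg/kg i.p. one hour after lights-off on two consecutive days, with tracer 24 hours after the second. Results vary between labs, so pilot leak, survival and the dexamethasone response before switching.

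The surest saving is sharing controls. Two runs of three compounds, each with one LPS-only arm, need eight arms where separate experiments need twelve. Make the shared arm somewhat larger, keep the saline and dexamethasone groups small, and spread treatments across cages and days.

Recalculate group size after the first run. Cutting the SD by a quarter would take you from 14 to about eight per arm, provided the effect size holds.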